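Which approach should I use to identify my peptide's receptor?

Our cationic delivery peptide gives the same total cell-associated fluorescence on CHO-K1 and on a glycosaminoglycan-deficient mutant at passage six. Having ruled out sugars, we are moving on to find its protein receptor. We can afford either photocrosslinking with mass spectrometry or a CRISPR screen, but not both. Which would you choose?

Best answer: I would hold off on both, because you have not yet ruled out heparan sulfate (HS). A mutant stock can harbour HS-producing cells that take over in a few weeks, even by passage six. Your screen could then be an expensive way to rediscover HS synthesis genes.

Total fluorescence averages over all the cells. If f is the share of your mutant culture that behaves like the parent, the measured gap is the real gap multiplied by (1 − f). At f = 0.8, four fifths of it vanishes in every replicate. There is little evidence on how many stocks are affected, so look at yours.

Repeat the binding assay and, from the same flasks, stain both lines with the anti-HS antibody 10E4. Give the cells about an hour in medium after trypsin, exclude dead cells with a dye, and set your flow gate with secondary antibody alone. The positive share of the mutant estimates f.

If there is a positive population, clone at 0.5–1 cell per well and check by microscopy for single colonies. Stain around twenty, pick a negative clone and a positive sibling, and freeze them early. Keep restaining alongside later experiments.

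Next, measure peptide binding on ice by flow. Correct each clone's median for its own unstained signal, then subtract negative from positive to estimate the glycosaminoglycan-dependent part. As a second test, add heparin or HS with the peptide, beginning at 0.03–3 µg per 100,000 cells. Inhibition by these but not by unsulfated hyaluronan points to sulfated glycosaminoglycans, though weak binders may show no clear competition.

If substantial binding above background persists on verified negative cells, a receptor search in those cells becomes reasonable. Even then, you have shown only HS independence. Cationic peptides usually retain some binding, and other glycosaminoglycans, sialylated glycans and sulfated lipids remain candidates alongside proteins.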